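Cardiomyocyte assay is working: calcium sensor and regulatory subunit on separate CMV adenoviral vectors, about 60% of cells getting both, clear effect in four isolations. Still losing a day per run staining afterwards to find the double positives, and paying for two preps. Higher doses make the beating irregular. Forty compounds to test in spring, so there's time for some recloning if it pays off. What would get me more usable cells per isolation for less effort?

I'd put both genes in one adenovirus, with a single CMV promoter driving the sensor and subunit joined by P2A. Essentially every fluorescent cell should then have the subunit, so you can drop the routine staining and pay for one prep. You should also get more usable cells at the same or a lower total viral dose. With forty compounds ahead, that's worth roughly six to eight weeks of work.

1. Choose the order around the subunit. P2A leaves a short tail on the upstream protein and a proline on the downstream one. I'd put the sensor first, unless the subunit needs its native N terminus, for example for lipid modification.

2. Check the size. A standard E1/E3-deleted vector takes about 7.5 kb, including promoter and polyA. Avoid two CMV cassettes in tandem, because even human and simian CMV promoters can recombine during expansion and delete the gene between them. If you need a second promoter, use an unrelated one such as EF1 alpha with a different polyA, and check the expanded virus by restriction digest.

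3. Test the plasmid before making virus. Transfect 293 cells, confirm the sensor responds and blot for the subunit, looking for uncleaved fusion protein that could mislocalise.

4. Titrate the virus on your myocytes. Try roughly a quarter, a half and the whole of your current combined infectious dose, and choose the lowest that gives good coverage with regular beating. Check transient kinetics too, since excess sensor buffers calcium.

5. Compare it with the existing pair in two or three isolations. Stain these to confirm that fluorescence predicts subunit expression, and check that your effect survives. Keep the sensor-only virus as your control, matched for brightness.

6. Make enough for the whole screen, and freeze single-use aliquots at minus 80.

The main tradeoff is losing independent control of the two doses. If the subunit tolerates no extra residues, or works best at lower expression, put it after an IRES instead. If you need to tune the ratio, keep two viruses and add a spectrally separate fluorescent marker to the subunit vector, which still saves the staining day.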